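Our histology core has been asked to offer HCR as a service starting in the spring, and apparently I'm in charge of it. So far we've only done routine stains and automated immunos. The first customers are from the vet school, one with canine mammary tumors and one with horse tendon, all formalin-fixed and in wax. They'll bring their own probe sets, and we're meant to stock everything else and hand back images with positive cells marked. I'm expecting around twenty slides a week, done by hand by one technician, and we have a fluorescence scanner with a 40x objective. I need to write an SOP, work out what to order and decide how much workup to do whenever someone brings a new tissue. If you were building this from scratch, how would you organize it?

I'd build one fixed SOP around the Molecular Instruments FFPE protocol and charge for a pilot on each new tissue or species.

Run two batches of ten slides weekly, counting controls. Day one covers baking, dewaxing, retrieval and overnight hybridization at 37°C. Day two covers washes and overnight room-temperature amplification, and day three is mounting and scanning.

- At intake, record fixation, initiators and HCR version so that customers' probes match your amplifiers. Request about 24 hours in formalin and cut fresh 5 µm sections.
- Stock hybridization, wash, amplification and retrieval buffers, SSC, Tween, proteinase K, DAPI, antifade, adhesive slides and a humidified oven. Buy three distinct amplifiers matched to your filters, favoring 546 and 647, plus dog and horse housekeeping probes such as PPIB.
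- For pilots, compare three pretreatment strengths on two blocks, with housekeeping and no-probe slides for each and one unstained section. Keep both controls in routine runs.
- Then titrate the amplifier hairpins, since the standard 60 nM each can give nonspecific dots overnight and inflate positive calls. Dilution may not help every tissue, so compare 6, 20 and 60 nM overnight on adjacent sections, each with a no-probe control. Keep the lowest that preserves detection in known positive cells.
- For analysis, use QuPath with thresholds set against controls and a pathologist reviewing tumor regions. Report blocks that fail the housekeeping control as uninterpretable.

Start with the tumors. Tendon autofluoresces and lifts off, so allow longer baking, gentler retrieval and far-red detection. Before buying in bulk, check that your scanner resolves dots on a real slide, since sparse targets may need z-stacks or a confocal.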